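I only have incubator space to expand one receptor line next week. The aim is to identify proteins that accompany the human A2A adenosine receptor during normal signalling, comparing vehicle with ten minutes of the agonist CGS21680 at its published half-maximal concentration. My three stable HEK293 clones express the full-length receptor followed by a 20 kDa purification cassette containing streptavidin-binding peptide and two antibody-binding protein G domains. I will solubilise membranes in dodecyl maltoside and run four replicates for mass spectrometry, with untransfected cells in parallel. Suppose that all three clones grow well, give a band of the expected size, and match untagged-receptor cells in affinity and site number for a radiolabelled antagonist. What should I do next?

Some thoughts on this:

Matching antagonist affinity and site number tells me that the tagged receptor folds, forms its binding pocket and is present in comparable amounts. An antagonist binds perfectly well to a receptor that cannot activate a G protein, however. The experiment concerns normal signalling, and none of the three checks measures that.

The cassette sits on the cytoplasmic tail, on the side where Gs, kinases and arrestins must dock. A2A has a long, flexible tail, so it may well tolerate an extra 20 kDa. Still, obstruction or altered trafficking could weaken the response while leaving binding intact, and individual clones can differ in their downstream machinery. Four replicates would then reproducibly describe an abnormal receptor, and untransfected cells would not expose the fault.

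The agonist dose depends on the same missing information. A half-maximal concentration varies with receptor abundance and coupling efficiency, so the published value might barely stimulate these cells. Because site numbers match, comparing full response curves with the untagged line would be a fair test of coupling.

Could endogenous adenosine receptors confuse that test? HEK293 cells have A2B receptors, but CGS21680 is weak there, and untransfected cells would show any contribution. Dodecyl maltoside may lose fleeting partners, but it is a mild, suitable detergent, and that limitation applies equally to every clone, so it does not affect the choice.

Before expanding anything, I would run a small CGS21680 concentration-response assay for cyclic AMP at ten minutes, comparing all three clones with untagged-receptor and untransfected cells. Impaired signalling is a possibility I consider less likely than not, but it would undermine the whole project, and one plate can test it. Expand the clone whose baseline, potency and maximum best match the untagged line, and use its measured half-maximal concentration. If none comes close, hold off and change the tag.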